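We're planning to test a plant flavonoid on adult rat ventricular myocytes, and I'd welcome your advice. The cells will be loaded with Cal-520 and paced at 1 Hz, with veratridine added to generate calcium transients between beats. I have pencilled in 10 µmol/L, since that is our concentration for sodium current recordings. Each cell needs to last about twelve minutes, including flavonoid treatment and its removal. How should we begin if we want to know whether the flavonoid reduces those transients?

Begin by trying a far smaller dose, 20 nmol/L, beside your planned one. A concentration suited to current recordings risks injuring intact cells before the flavonoid arrives.

Expose a few separate cells from the same isolations to vehicle, 20 nmol/L or 10 µmol/L for all twelve minutes. Count unpaced events and hypercontracted cells, looking for a dose that maintains events above vehicle in surviving cells.

Next, take regularly responding cells with no extra events through baseline, veratridine, added flavonoid, and flavonoid removal with veratridine still present. Superfuse each treatment for over two minutes, acquire at 20 Hz, and score unstimulated peaks in its last 50 seconds.

Is 20 nmol/L sure to work? You can rely on it as a workable dose in myocytes from healthy adult male mice paced at 1 Hz. There it elicits extra transients within minutes, while higher doses appear to cause irreversible calcium overload. In rat cells it is only worth a try. Spend your first session on the three-way comparison, and set the dose from those counts.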